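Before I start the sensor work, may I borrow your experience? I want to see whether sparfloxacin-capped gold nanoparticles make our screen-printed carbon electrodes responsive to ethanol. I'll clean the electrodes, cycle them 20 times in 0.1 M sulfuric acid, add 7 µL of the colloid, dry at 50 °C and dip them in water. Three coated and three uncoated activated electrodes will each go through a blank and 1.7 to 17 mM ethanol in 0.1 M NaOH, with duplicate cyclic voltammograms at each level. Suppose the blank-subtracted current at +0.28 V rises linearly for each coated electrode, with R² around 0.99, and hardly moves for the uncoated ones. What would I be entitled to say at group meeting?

The proposed signal has a sound chemical basis. Gold catalyses ethanol oxidation in alkali, where adsorbed hydroxide assists the reaction, and +0.28 V is a plausible potential on common silver-based references. Carbon is largely inactive there. Acid cycling changes the carbon surface, but both sets of electrodes receive it, while mild drying and a water dip should leave the gold metallic and mostly in place.

Sodium hydroxide does more than carry current. Together with cycling, it can loosen the sparfloxacin cap, oxidise the gold surface and shift a printed reference. If concentrations are run in ascending order, gradual exposure of gold could resemble a concentration response, and uncoated electrodes would not reveal it. To explain the whole result, however, that drift would have to track ethanol concentration almost linearly on all three electrodes. It would also tend to show between duplicate scans at the same level. Agreement between duplicates would make it a minor concern, and a final blank would check it cheaply. Oxidation of the cap itself draws on a small, finite supply and should fade with scanning.

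Ethanol could also swell the ink binder or alter wetting. Yet 1.7 to 17 mM is only about 0.01 to 0.1% by volume, far too dilute for a substantial solvent effect, and the uncoated electrodes contain the same binder and barely respond.

The supportable statement is that coating these activated electrodes with sparfloxacin-capped gold nanoparticles makes them responsive to ethanol in 0.1 M NaOH, with a linear response at +0.28 V from 1.7 to 17 mM on three electrodes, consistent with gold-catalysed oxidation. The three slopes and their spread should accompany that claim. The experiment does not establish selectivity, performance in real samples or any benefit from sparfloxacin itself, which would need comparison with differently capped gold.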